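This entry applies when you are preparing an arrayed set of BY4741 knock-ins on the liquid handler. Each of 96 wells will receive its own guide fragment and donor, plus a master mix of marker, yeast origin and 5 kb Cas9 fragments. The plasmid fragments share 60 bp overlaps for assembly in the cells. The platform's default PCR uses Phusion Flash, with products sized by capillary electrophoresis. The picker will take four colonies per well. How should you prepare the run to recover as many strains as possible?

The enzyme used for the plasmid parts deserves attention first. Cells can grow with an incomplete plasmid if it has the marker and origin, and such omissions cause more unedited colonies than PCR mutations. Cas9 made with Phusion Flash assembles poorly, and here one batch supplies every well.

1. Design primers of about 20 nucleotides against the extreme ends of each plasmid fragment. The tailed production primers would amplify it with or without its overlaps, and a sizing peak does not show how well it will assemble.
2. Re-amplify each purified, diluted fragment beside a correctly assembled plasmid and a no-template well. If the plasmid gives nothing or the blank gives product, fix the test, because it cannot yet be interpreted.
3. Accept fragments that amplify along with the plasmid. Going by hands-on experience, Cas9 is the one likely to fail.
4. If any fails, remake the plasmid parts with PrimeSTAR GXL and repeat the test. Despite its lower fidelity, it lifts an edited fraction of roughly 40% by about 1.5-fold. Do not expect padded primers or a Cas9 cassette split in two to help. If there is no room for testing, use GXL for all plasmid parts from the outset.
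5. Dispense 50 fmol of each plasmid part and 500–1000 ng of each donor part per transformation. Donors can stay on the default PCR, as Phusion Flash is workable for them.
6. Transform with lithium acetate and PEG, heat-shock for 45 minutes at 42 °C, and plate on selection.
7. Genotype the picks and divide edited colonies by the total tested, since growth alone does not demonstrate editing.
8. If editing remains low, run PCR across plasmid junctions in unedited picks, because passing fragments still produce some incomplete plasmids. Start by remaking any part that is repeatedly absent. Where plasmids are complete, review the guide, donor and locus for that well.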